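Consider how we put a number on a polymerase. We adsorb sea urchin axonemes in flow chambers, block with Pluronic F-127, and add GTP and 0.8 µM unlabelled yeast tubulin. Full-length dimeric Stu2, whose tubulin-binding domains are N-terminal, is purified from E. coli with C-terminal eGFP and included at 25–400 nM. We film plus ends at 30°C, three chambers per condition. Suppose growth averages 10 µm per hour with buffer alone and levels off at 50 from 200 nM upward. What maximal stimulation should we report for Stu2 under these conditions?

Dividing the plateau of 50 µm per hour by the basal 10 gives us a fivefold stimulation. Because growth is flat from 200 to 400 nM, we have reached the maximum and need not extrapolate.

We might wonder whether eGFP distorts that figure. To do so, it would have to alter how Stu2 delivers tubulin once the ends are saturated. But eGFP folds independently and sits at the C terminus, at the opposite end of a long, flexible protein from the TOG domains that bind tubulin, and beyond the basic region that binds the lattice. If the tag left some molecules inactive or modestly weakened end binding, we would mainly need more protein to reach the same plateau. Strong, saturable acceleration is also just what we expect from a working polymerase, so we have little reason to discount the number.

We therefore report about fivefold maximal stimulation of plus-end growth, from 10 to 50 µm per hour, reached by 200 nM Stu2-eGFP with 0.8 µM yeast tubulin at 30°C.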